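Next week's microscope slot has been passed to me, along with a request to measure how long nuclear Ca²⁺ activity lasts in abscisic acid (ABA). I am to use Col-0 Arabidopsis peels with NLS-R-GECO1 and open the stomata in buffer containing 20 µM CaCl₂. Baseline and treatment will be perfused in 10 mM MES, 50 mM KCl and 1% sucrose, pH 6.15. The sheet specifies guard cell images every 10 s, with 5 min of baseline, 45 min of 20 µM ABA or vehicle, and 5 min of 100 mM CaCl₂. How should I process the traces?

Most people would average the frames before treatment, normalize to that value, and compare hormone with vehicle. That relies on the early frames being a fair picture of a resting nucleus, so I should think about when they are not.

Guard cell nuclei in perfused Arabidopsis peels fluctuate ahead of any ABA when they are recorded in opening buffer with 20 µM CaCl₂. That activity depends on the added calcium. On my sheet, the 20 µM belongs only to the opening incubation, and the solution flowing during the baseline is just MES, KCl and sucrose. Whether added calcium starts the fluctuations or merely allows them, it is absent when I measure the resting signal. The concentrated CaCl₂ comes after the treatment window and serves to show that the sensor works.

The ordinary approach is therefore right, and I will run the sheet as written. I will take F₀ as each nucleus's mean over the first five minutes, calculate (F − F₀)/F₀, and report how long peaks continue in ABA compared with vehicle.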